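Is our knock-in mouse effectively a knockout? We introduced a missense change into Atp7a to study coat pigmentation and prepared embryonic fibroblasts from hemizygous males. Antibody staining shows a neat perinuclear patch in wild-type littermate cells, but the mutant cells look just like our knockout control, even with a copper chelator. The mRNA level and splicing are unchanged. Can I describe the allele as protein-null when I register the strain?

Best answer: Not yet, because your cells could contain a normal amount of ATP7A. That patch is visible because the protein is concentrated in the Golgi, and a mutant that cannot stay there may become too dilute to see. Given intact mRNA, consider this before degradation. Run equal amounts of mutant, littermate and knockout whole-cell lysate on a Western blot. A full-strength band indicates failed Golgi localisation, whereas a faint or absent band supports real loss. This reasoning comes from a few human lines, so check it in your mouse cells before registering.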